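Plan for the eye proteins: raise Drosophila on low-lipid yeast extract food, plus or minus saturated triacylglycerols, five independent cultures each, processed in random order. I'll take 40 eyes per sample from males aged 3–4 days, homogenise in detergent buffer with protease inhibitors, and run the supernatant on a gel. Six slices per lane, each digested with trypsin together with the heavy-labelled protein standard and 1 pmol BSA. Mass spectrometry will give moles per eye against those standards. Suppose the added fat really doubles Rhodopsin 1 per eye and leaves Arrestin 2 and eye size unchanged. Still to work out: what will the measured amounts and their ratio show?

Let's follow the two proteins from the eye to the spectrometer. We extract them, discard a pellet, run a gel and digest the slices. The heavy standard joins only at digestion, so it corrects for later peptide losses and ionisation differences, but cannot account for anything lost earlier.

That matters most for Rhodopsin 1, a membrane protein that can remain in the pellet, aggregate on heating or digest incompletely. Suppose we recover 70% on both diets. Our absolute amount is then 30% low, but the doubling survives. Analysing the whole lane and summing the six slices also captures rhodopsin that runs as oligomers, and warming the samples gently instead of boiling limits aggregation.

Could the fat itself change recovery? More saturated membranes can resist detergent, and extra lipid can use some of it up. To hide the doubling, however, recovery would have to halve specifically in the supplemented flies. Forty eyes contain very little lipid compared with the detergent in an ordinary extraction, and flies regulate their membrane composition, so an effect that large is unlikely. Similarly, Arrestin 2 binds light-activated rhodopsin, so extra rhodopsin could pull more of it onto membranes. We are dissolving those membranes, though, so both bound and free arrestin should reach the gel.

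We should therefore measure about twice as many moles of Rhodopsin 1 per eye with added fat, about the same amount of Arrestin 2, and a doubled Rhodopsin 1 to Arrestin 2 ratio. Because we count eyes and their size is unchanged, that reflects more rhodopsin in each eye. The fold change is firmer than the absolute amounts or stoichiometry, which may somewhat understate rhodopsin because of losses common to both diets.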